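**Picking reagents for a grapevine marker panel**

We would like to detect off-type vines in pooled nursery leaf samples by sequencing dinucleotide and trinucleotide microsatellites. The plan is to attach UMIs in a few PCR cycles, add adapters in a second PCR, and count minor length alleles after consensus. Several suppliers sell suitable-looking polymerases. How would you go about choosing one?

**Best answer**

Most people would buy the highest-fidelity enzyme with a DNA-binding domain and trust the UMIs to remove the remaining errors. But fidelity measures wrong bases, and your false length alleles will come from strand slippage.

In SiMSen-Seq of human tetranucleotide repeats, SuperFi II barcoding produces around double the stutter of Phusion Hot Start II, each in its own buffer, although both proofread and have that domain. Consensus leaves the gap on average. The ranking may differ with your shorter repeat units, so compare candidates directly.

1. Include the complete Phusion barcoding system as a first candidate, and give every enzyme its own buffer.
2. Barcode 1 ng of the same DNA from one genotyped vine with each.
3. Keep the adapter mix and transfer procedure identical.
4. For each locus, divide reads one repeat short by true allele reads, before and after consensus.
5. Calculate the fraction of reads assigned to your microsatellites, as some products give hardly any.

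Buy the enzyme and buffer that combine low stutter with good yield, and save that vine's DNA for checking new lots.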